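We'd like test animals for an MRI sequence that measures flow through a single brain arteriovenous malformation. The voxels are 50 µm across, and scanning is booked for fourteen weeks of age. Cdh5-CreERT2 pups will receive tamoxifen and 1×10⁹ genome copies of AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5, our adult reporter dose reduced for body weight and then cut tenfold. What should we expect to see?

Most people would ask about resolution, but even a 300 µm lesion spans six of your voxels. I'm more interested in the conversion of a dose from one age and use to another. Such conversions correct the obvious difference and silently retain the rest. In young rats, for instance, slow cortical waves flip polarity far deeper than adult maps suggest, because the middle layers' synaptic currents are immature. Shrinking the map to fit the animal increases the error.

Your reporter dose is the adult map. Its purpose is to light up many cells, while a lone malformation calls for a rare event, in endothelium that may be more susceptible at this age. You will get too many lesions, and risk losing both the mice and the isolated flow signal.

Specifically, expect nearly sixty per brain and reduced survival. Pick the dose by the number you need, starting near 3×10⁷ copies, which gives about two and allows mice to grow up. As a loose guide from sparse evidence, the mean count is the dose divided by 1.6×10⁷. Try your lot at 1×10⁷, 3×10⁷ and 1×10⁸, confirm spacing and fourteen-week survival, and allow spare animals for brains with no lesion.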